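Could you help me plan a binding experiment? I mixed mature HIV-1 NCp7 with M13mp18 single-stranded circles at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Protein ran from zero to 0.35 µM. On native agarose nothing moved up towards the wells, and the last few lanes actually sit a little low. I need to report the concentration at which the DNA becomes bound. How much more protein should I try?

A long single strand is a loose coil, and NCp7 can shrink it enough to outweigh the mass it adds and the charge it neutralizes. Your low bands are therefore probably bound DNA already. Adding protein until material moves upwards would measure aggregation, a separate step in which compact particles fuse.

1. Multiply ng/µL by three to get µM nucleotide. You have 3 µM, so maximal compaction, at one protein per 8–10 nucleotides, should need 0.3–0.38 µM NCp7.
2. Keep your buffer and incubation, and titrate finely from zero to 0.6 µM.
3. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, with free DNA on both sides. Stain afterwards and note any linear contaminant.
4. Score faster bands as compacted complexes, slower bands as probable coating, and smears or well signal as aggregation.
5. Repeat a smearing reaction with both partners diluted together, which should favour the fast band. Confirm single particles by atomic force microscopy.

Report the compaction range and aggregation onset separately, with the DNA concentration.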